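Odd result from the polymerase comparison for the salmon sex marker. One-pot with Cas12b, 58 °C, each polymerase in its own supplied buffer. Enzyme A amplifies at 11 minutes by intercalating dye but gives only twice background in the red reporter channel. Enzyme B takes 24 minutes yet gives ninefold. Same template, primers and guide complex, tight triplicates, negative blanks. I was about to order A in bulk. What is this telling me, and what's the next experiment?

Most likely A's buffer suits Cas12b poorly, so hold the bulk order. The dye reports DNA synthesis and the red channel reports cleavage, and you changed the buffer along with the enzyme. Some polymerase buffers contain much more salt than others, which can suppress reporter cleavage, so compare the two recipes.

Next, run both polymerases in both buffers at 58 °C, in triplicate with blanks, recording both channels. On the same plate, test Cas12b, guide and reporter against about 10 nM synthetic target or purified amplicon in each buffer. Include dNTPs but no primers, and run these wells with and without polymerase A.

The results separate four causes, likeliest first:

1. If cleavage is weak in buffer A even without polymerase, the buffer is responsible. Use A in buffer B or, if it amplifies poorly there, try blends containing 25, 50 and 75% buffer A.
2. If cleavage is fine on supplied target but stalls as amplification takes off, A may be depleting free magnesium by making pyrophosphate quickly. Try an extra 1, 2 and 4 mM MgSO4, watching the blanks.
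3. If adding A suppresses cleavage in either buffer, the enzyme or its storage solution is interfering. Try half and a quarter as much, since you have speed to spare.
4. If none of those explains it, A may be making mostly off-target DNA, which clean blanks don't exclude when samples contain genomic DNA. Dilute the finished A and B products 1:100 into fresh detection mix in buffer B, away from your setup bench. If only A's stays weak, try 60 to 62 °C, provided your Cas12b tolerates it.

Compare raw red traces as well as ratios, because a higher blank in buffer A would also shrink the fold change.

Choose on time to a clear reporter call using known males and females. If A can't beat B after a round of adjustment, buy B, as ninefold is already a workable signal.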